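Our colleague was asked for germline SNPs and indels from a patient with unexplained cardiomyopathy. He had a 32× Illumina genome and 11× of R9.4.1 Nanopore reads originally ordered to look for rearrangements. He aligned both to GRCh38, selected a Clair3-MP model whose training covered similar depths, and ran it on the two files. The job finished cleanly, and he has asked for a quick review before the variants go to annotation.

The calls should be redone from the Illumina reads alone. At 32× those reads already resolve most of the genome. Adding 11× of R9.4.1 brings in poorly supported candidates and conflicting indel alleles in homopolymers and short tandem repeats. The benefit is confined to a small share of difficult sequence, and total error may roughly triple, with indels suffering most. A matching training set does not prevent this, and a clean log cannot reveal it.

He should proceed as follows.

1. Confirm each platform's aligned depth and take the stronger single-platform callset as the baseline. Here that will almost certainly be Illumina, called with a tool such as Clair3.

2. Let depth guide the choice. Below roughly 15× Illumina, even 10× Nanopore is useful. For an overall gain, 20× Illumina needs about 20× Nanopore and 30× needs about 30×, while 50× is unlikely to gain at all. This patient's long reads fall far short.

3. Decide which variants matter. With adequate short reads, genome-wide indels are better taken from Illumina even when Nanopore is deep. If a suspect gene lies in duplicated or poorly mappable sequence, topping Nanopore up to 30× could improve both SNPs and indels there, but he should not assume that benefit at 11×. Any callset assembled by region or variant type needs its own validation.

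4. Test the decision on a truth sample excluded from training. Downsample it to 32× and 11×, then call each platform alone and both together. Score SNPs and indels separately, genome-wide and within homopolymers, tandem repeats and duplications.

5. Calculate (1 − joint F1)/(1 − baseline F1) for each category. He should keep the joint approach only if this ratio is below one for the variants he needs.

The thresholds are approximate, and other laboratories have had mixed outcomes, so his own test should settle the matter. He should repeat it for any newer chemistry or different caller.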